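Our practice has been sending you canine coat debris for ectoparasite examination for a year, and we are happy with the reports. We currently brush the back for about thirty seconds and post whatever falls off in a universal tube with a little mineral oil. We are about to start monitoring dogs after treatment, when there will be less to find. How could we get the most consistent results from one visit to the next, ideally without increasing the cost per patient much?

Collect for longer, in exactly the same way each visit, and send everything dry. With few parasites left, thirty seconds on the back can easily miss them, and oil interferes with the damp paper test for flea dirt, which often catches traces that microscopy misses. Dry debris lets us test half on wet blotting paper, read after ten minutes' drying, and examine half in oil, accepting either positive.

- Use the same model of fine flea comb for five timed minutes, one each on the neck, back, tail base, flanks and belly with groin. Avoid bloody crusts, which also stain the test paper.
- Work over a large sheet of paper, and seal all the debris, including hair from the comb, in a zip bag. Double-bag it and post it that day, even if it looks clean.
- Wash and dry combs between dogs to prevent carry-over.
- Count live fleas as you go, since we can't tell on arrival whether they were alive at collection.
- Sample at the same point in the dosing cycle, ideally just before the next dose, and avoid bathing for three days beforehand.
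- Note the product, last dose date and collector, and ask us for counts.

For Cheyletiella, add two clear tape strips from scaly areas, stuck onto slides. Sarcoptes and Demodex need scrapes instead.

The extra cost is mainly five minutes of staff time. Take a pretreatment baseline by the new method, because results won't be comparable with your old ones. Dirt and dead mites can linger after successful treatment, so follow the trend and look for two negatives about a month apart.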